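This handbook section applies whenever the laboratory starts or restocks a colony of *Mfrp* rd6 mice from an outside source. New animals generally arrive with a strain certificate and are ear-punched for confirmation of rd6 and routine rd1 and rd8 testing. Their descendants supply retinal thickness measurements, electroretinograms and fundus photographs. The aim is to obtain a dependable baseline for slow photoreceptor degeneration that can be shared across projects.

Baseline data come from descendants of a few founders, so they reflect every allele those founders carried. Purchased rd6 animals can carry *Pde6b* rd10 unnoticed. When carriers mate, about a quarter of the pups are homozygous and lose the outer nuclear layer by six weeks.

1. **Add rd10 to the founder panel before mating.** Sanger sequence a separate exon 13 amplicon, because the rd1 assay covers exon 7. At coding position 1678, C means wild-type, C/T means carrier and T means homozygous. Prevalence is unknown, but the test is cheap.
2. **Approve only rd6 homozygotes wild-type at the other three sites.** Carriers transmit the allele, so replace them or select clean offspring from noncarrier matings.
3. **Retain DNA and test all imports.** One newcomer can reintroduce the allele.
4. **Perform OCT on initial litters at four and six weeks.** Detachment or marked thinning in some pups can reveal untested mutations. Stay alert in later generations, when hidden carriers may meet.
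5. **Investigate unexplained outliers by whole-genome sequencing.** Compare affected and unaffected relatives at about 30-fold coverage, since appearance can suggest the wrong gene.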